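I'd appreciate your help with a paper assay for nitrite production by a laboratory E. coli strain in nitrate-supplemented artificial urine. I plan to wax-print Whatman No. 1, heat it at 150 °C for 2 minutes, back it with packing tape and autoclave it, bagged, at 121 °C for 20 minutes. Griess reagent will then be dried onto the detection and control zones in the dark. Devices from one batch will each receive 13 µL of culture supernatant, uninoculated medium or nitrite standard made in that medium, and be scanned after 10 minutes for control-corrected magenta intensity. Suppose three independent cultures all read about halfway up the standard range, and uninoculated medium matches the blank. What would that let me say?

The step I'd think about is autoclaving, since steam can change how paper wicks and the heat can spread the wax further. Cellulose tolerates one such cycle well, though, and the Griess reagent goes on afterwards. More importantly, samples and standards run on the same autoclaved batch, in the same medium, with the same volume and timing. Any change in flow or colour development is therefore built into your calibration, and a usable standard curve shows that the devices still work.

Uninoculated medium matching the blank means that the medium has not generated appreciable nitrite by itself. A mid-range reading is comfortably above background and within calibration, and three independent cultures show that it is reproducible. It also fits the ability of E. coli to reduce nitrate.

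You could say that this strain produces nitrite in nitrate-supplemented artificial urine and that your paper assay detects it. Read each culture's concentration from the standard curve, and report the mean and spread as nitrite accumulated by the sampling time.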